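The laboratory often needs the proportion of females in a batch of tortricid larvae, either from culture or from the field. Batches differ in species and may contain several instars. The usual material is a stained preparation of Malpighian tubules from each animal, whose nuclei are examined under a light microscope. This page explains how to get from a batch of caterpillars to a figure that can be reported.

Females are recognised by a dark nuclear body made of W chromosome copies. Its absence indicates a male only at a stage when females of that species dependably display it.

1. **Establish the species and instar.** Relatives differ, and species without a W cannot be scored. *Eupoecilia ambiguella* retains a large body at high ploidy. By the fifth instar, it is relatively small in *Grapholita molesta* and tiny or absent in *Lobesia botrana*.
2. **Take larvae near the third instar where possible.** This choice matters most. Older larvae offer bigger nuclei, but their females can look male on flawless slides.
3. **Check the gonads of older larvae, or rear them to pupae.** Neither route depends on nuclear appearance. Late slides suffice where the body is known to stay conspicuous.
4. **Fix tubules briefly in Carnoy and stain with 1.5% lactic acetic orcein.** Include independently sexed animals of matching species and stage. The patterns above each rest on one colony or population, so yours may differ.
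5. **Read many nuclei per animal.** A recurring body means female, whatever its size. Adult females may show several fragments, which is one reason they make poor larval controls.
6. **Enter negatives as male only if control females are reliably positive.** Otherwise enter them as undetermined. Searching smaller nuclei is an untested fallback, and finding nothing there settles nothing.
7. **Report the range F/N to (F+U)/N.** Here F counts females, U undetermined animals and N all animals. Discarding the undetermined would remove males and inflate the female share.
8. **Calibrate if a single estimate is needed.** Blindly score known animals of the same stage to find s, the fraction of females detected. Provided males never score positive, use F/(N × s). This corrects the batch figure only. There is no universal s, and obtaining 1:1 does not prove that the scoring worked.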